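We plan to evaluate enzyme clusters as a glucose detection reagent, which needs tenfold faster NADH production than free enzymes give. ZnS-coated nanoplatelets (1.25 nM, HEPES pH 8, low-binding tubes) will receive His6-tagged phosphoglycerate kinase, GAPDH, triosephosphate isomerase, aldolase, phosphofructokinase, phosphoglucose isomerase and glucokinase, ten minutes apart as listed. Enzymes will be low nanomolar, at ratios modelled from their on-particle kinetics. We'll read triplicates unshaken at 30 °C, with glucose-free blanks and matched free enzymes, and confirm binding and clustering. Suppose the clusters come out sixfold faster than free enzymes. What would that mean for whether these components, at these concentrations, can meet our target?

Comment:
Sixfold would leave us short by a factor of about 1.7, so we should ask whether anything could move the rate that far without changing the ingredients. Measurement scatter is unlikely to, since errors of ten percent in each rate would put the ratio roughly between five and seven. Our blanks cover glucose-independent NADH, and low-binding tubes limit enzyme losses. Reading unshaken already favours local retention of intermediates, and the ratios already reflect on-particle kinetics, so neither offers an obvious missing gain.

Assembly history is harder to dismiss. With platelets at 1.25 nM and seven enzymes at a few nanomolar each, we have perhaps tens of proteins per platelet, enough to occupy much of a small particle's accessible surface. An association constant of around a million per molar per second would give binding over minutes at these concentrations, comparable to our ten-minute gaps. Release of a protein held to ZnS by several His tags should be far slower. Each addition therefore meets a structure largely fixed by earlier ones, and the oligomeric enzymes begin bridging platelets before the whole pathway is present.

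Our sequence runs backwards through that pathway. Phosphoglycerate kinase, which helps only by removing GAPDH's product, gets first choice of surface, while glucokinase arrives an hour later. The entry enzymes could end up underloaded or on the outside of clusters, where their products escape readily, though findings on whether reverse order lowers flux vary from lab to lab. A sugar phosphate diffuses across 100 nm in microseconds, whereas turnover takes milliseconds, so capture depends strongly on cluster size and enzyme packing. A twofold change from those is plausible, and confirming that binding and clustering occurred would not tell us that we had made the best arrangement.

We would read sixfold as the performance of this particular assembly sequence, leaving tenfold open. We're fairly sure it establishes no ceiling, though another sequence might do no better. Before rejecting the components, we would compare it with forward-order and premixed addition, holding concentrations and total assembly time constant.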